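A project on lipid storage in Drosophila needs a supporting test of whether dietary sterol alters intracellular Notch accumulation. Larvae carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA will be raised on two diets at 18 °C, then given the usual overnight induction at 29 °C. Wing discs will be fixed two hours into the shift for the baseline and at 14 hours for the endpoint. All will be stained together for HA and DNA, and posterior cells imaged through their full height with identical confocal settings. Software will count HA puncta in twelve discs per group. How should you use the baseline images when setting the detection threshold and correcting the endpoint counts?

The baseline can define background only if it contains no real Notch-HA. The shift to 29 °C begins to relieve Gal80 repression, after which transcription, translation and transport take time. Full induction needs many hours, so two-hour discs should be faint, but they cannot be assumed empty. Early product, together with any leak during days at 18 °C, could already form puncta. Since sterol may affect Notch trafficking, those puncta could differ between diets. A threshold set to erase them would discard real dim endosomes, and subtracting their counts could remove part of the effect under study.

Warming also changes membrane fluidity and endocytosis, while extra Notch loads the trafficking machinery and can promote growth. Both diets receive the same treatment, so the comparison holds for induced Notch at 29 °C. However, the two time points differ in both load and thermal history, and early puncta turn over, so the baseline is not a fixed quantity carried into the endpoint.

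Joint staining and identical settings control most technical variation, and full-height imaging prevents an apical-to-basal redistribution from masquerading as a change in number. Diet could still alter autofluorescence or nonspecific staining, which calls for a true negative from each diet. Every disc already contains one, because hh-GAL4 is inactive in the anterior compartment. Anterior cells away from the boundary share the diet, heat, fixation and antibody exposure without expressing the tag.

An anterior field should therefore be imaged in the same discs and used to set one threshold that gives few false detections on either diet. That threshold is then applied unchanged to every image, with endpoint puncta per cell or tissue volume compared using discs from separate larvae as replicates. The two-hour counts should be reported separately as an early induction measurement. Using them to set the threshold or correct the endpoint risks treating real, diet-dependent Notch as background.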